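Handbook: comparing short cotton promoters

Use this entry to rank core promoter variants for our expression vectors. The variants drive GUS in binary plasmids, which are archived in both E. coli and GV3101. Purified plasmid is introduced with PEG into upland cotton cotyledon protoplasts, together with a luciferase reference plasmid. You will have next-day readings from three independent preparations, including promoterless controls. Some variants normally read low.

1. Keep the standard protocol. Strain matters when Agrobacterium inoculates cotyledons, where LBA4404 gives roughly tenfold more signal than GV3101 but more wound response. Here PEG delivers purified DNA, so the archive strain cannot affect delivery.

2. Divide GUS activity by luciferase activity, because DNA uptake varies among samples.

3. Subtract the promoterless ratio to remove background.

4. Rank variants using preparations as replicates, because wells share a cell batch. Where luciferase is normal, accept low readings as weak activity in these cells.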